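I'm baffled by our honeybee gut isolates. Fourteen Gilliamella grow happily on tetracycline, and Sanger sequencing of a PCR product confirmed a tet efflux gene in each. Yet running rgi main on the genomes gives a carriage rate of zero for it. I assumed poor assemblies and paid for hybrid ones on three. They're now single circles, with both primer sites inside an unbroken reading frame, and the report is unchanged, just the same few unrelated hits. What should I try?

Rerun rgi main with --include_loose. By default it reports only Perfect and Strict hits, so a Gilliamella efflux protein that has diverged from CARD's reference can miss the curated bitscore cutoff and vanish from the report. Your closed genomes have already ruled out assembly as the cause.

Start with one hybrid genome and find the row overlapping your primer coordinates, then compare Best_Hit_Bitscore with Pass_Bitscore. A nearly full-length tet match below the cutoff settles it. Loose output is noisy, so go by that locus and don't count every transporter as resistance.

If there's no row, translate the reading frame and submit it with -t protein, still including Loose hits. A hit now points to gene calling. If there's still nothing, try CARD's web RGI. Success there suggests an old or incomplete local database, so reload the current card.json and check that you use --local consistently. Also run the protein through NCBI BLASTP and AMRFinderPlus, which will help name it if CARD lacks a close relative.

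For the carriage rate, search all the genomes with your confirmed protein using tblastn, starting at about 80% identity and 80% coverage, with the fourteen as positive controls. Report that method alongside RGI's miss. If the protein proves to be substantially new, expressing it in susceptible E. coli and measuring the tetracycline MIC would show that it confers resistance.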